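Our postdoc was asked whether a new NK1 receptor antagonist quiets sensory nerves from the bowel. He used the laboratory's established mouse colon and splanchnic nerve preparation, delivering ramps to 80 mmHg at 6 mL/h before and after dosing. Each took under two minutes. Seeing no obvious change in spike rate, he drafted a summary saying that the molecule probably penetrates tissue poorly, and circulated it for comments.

**Review:** Even an antagonist that penetrates perfectly could look inactive here, since such quick ramps show no detectable substance P contribution. He should slow the pump to 1 mL/h, take two pretreatment ramps to 40 mmHg, and then distend once to 120 mmHg over roughly ten minutes under antagonist or vehicle. Resting-subtracted firing should be scaled to the peak rise on the second mild ramp. Effective blockade should remove around a third of the integrated response. That estimate is thinly supported, so a separate 10 µM aprepitant group must confirm peptide recruitment.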